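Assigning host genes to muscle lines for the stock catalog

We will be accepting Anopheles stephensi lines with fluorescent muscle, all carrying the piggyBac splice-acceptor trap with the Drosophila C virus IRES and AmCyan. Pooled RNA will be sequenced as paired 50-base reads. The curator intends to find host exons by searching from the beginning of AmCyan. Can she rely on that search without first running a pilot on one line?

Yes. This search works for this cassette in this species. Expect splicing to remove the IRES by using a cryptic acceptor 15 nucleotides before AmCyan. The coding sequence remains under either splice, so anchoring there needs no pilot.

1. Take at least the first 14 bases of AmCyan and confirm that the genome lacks them, to avoid false hits.
2. Find exact matches in both orientations, since reads can come from either strand.
3. Require each tag to point toward a mate matching at least 47 reporter bases, which ties the pair to the trap.
4. Read upstream until the cassette sequence ends, so that the data define the junction.
5. Trim the cassette bases, which would spoil alignment, and map at least 15 host bases.
6. Search separately for the designed junction, which lies about 200 bases upstream and beyond these reads.
7. Compare junctions with host donors, allowing for exonic insertions. Use genomic flanking PCR to confirm position and orientation in each stock.
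8. Expect a large pool to resolve about a tenth of its events, and schedule the remaining lines for individual mapping.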